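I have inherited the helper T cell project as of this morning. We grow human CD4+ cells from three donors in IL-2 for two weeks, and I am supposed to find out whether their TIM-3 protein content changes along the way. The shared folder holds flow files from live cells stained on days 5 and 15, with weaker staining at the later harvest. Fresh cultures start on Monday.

These files come from antibody binding to unbroken cells, so they record only exposed TIM-3. In CD8+ cultures, that signal can fade while total protein grows, with much of it held internally. I cannot assume CD4+ cells behave alike, so I will check.

At each harvest I will surface-stain two tubes to saturation, fix and permeabilize them, and give only one a second round of the antibody. After background subtraction, I will compare late/early ratios for the surface tube and the restained, total tube. A whole-cell immunoblot will check the total's direction.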